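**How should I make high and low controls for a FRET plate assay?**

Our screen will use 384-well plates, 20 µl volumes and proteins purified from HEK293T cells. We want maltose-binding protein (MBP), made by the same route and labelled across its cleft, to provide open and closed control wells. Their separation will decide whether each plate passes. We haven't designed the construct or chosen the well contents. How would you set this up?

**Best answer**

Start with the well that gets nothing, because its contents have a biological history. Material grown in rich surroundings can bring along the very input you intend to control, and then withholding that input makes little difference. Mosquito larvae given a heavy dose of bacteria develop well even when those bacteria lack a useful metabolic pathway, probably because the cells arrive stocked with nutrients.

Your protein could arrive stocked as well. With ordinary MBP, expect the low-FRET wells to read high, collapsing the control window and making you reject sound plates.

MBP with a wild-type pocket can come out of HEK293T cells closed, apparently around an unidentified cellular ligand. Although maltose binds with only micromolar affinity, extensive washing and ion exchange don't reopen the protein. Build the pocket-weakening W340A mutation into your construct. Use plain buffer for open wells and 10 mM maltose for closed ones, since the mutant's Kd is about 280 µM. Before filling plates, titrate one batch to confirm that FRET rises by roughly the predicted amount and levels off.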